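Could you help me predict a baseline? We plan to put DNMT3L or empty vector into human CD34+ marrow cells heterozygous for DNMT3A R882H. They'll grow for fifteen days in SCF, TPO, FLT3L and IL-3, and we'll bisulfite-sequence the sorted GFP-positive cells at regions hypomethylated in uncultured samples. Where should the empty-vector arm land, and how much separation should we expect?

Most people would worry about untransduced cells diluting the signal, but your sort deals with that. I'm more interested in the fact that you're stimulating something the cells can still do for themselves. When a sample brings its own supply, the untreated arm is partly treated, and the addition looks less important than it is. A shortened DNA-unwinding enzyme, for instance, can run without added ATP, probably because it holds on to fuel throughout purification.

Your internal supply is the remaining normal DNMT3A allele. Mouse marrow cells with the equivalent mutation, R878H, partly remethylate over two weeks with empty vector alone, whereas Dnmt3a-null cells barely change. The cytokines probably keep DNMT3A abundant. I suspect that your control will climb too, making DNMT3L look feeble, though the mouse evidence is thin and may not carry over.

Run empty vector for the full fifteen days first, and score identical regions in that culture and in fresh mutant and normal cells. If I'm right, it should land between them. Treat its distance from normal as the largest likely separation, and choose your replicates accordingly, since half the gap requires roughly four times as many.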